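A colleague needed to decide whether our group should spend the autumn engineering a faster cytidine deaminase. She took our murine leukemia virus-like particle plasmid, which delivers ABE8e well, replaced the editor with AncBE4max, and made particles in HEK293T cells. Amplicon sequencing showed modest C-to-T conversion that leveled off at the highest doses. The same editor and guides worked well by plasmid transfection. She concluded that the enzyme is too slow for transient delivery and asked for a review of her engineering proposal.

The proposal is premature, because nobody has measured how much editor the particles carry. Gag and the editor are translated as one protein, so native viral Gag codons can restrict the supply of an editor that expresses well alone. ABE8e may be fast enough to hide poor loading. The plateau is also inconclusive, since helper Gag-Pol forms particles without cargo, and underloaded particles could saturate uptake.

She should first do the following.

1. Check the fusion's Gag sequence and, if it is native, order it with human-optimized codons and identical amino acids. This is the change that matters most.
2. Keep the export signals, protease cleavage site, localization signals, tag and editor sequence. Leave the separate helper unchanged.
3. Produce both versions in parallel, starting with 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid per 75 cm² flask.
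4. Measure editor by tag or Cas9 ELISA and capsid by p30 ELISA. Estimate particles as 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles with 1,800 copies each. Compare editor-to-p30 ratios to separate loading from yield.
5. Run both dose curves, then compare a matched dose across several sites, pairing results by site.

She can hope for about twice the cargo. Editing may improve severalfold at the most responsive sites, but typical gains will be smaller. The evidence is limited to this editor in few cell types, and the mechanism is unknown, so her own comparison should decide.

If cargo and editing rise together, supply was limiting, and she should reconsider the project against that new baseline. If cargo stays flat, she should check fusion expression and titrate the fusion-to-helper ratio. If only cargo rises, deaminase activity deserves attention, alongside guide loading, cargo release and uracil repair. Any efficiency she reports describes the formulation tested.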